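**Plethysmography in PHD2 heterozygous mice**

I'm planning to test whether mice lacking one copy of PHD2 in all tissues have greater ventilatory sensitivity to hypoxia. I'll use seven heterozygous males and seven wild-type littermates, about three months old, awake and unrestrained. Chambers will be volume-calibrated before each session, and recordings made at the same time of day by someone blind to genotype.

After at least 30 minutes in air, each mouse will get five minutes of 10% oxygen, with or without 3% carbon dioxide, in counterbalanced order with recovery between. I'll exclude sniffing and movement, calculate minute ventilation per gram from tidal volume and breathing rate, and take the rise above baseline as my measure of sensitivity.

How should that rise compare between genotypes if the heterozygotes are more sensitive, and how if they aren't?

Let's start with what this method assumes in ordinary mice: that a given inspired gas produces similar arterial oxygen, and that chamber pressure reflects the warming and humidifying of each breath. That requires comparable lungs and body temperatures.

Do our heterozygotes qualify? If their gas exchange were poorer, 10% oxygen would be a stronger stimulus and could mimic greater sensitivity. We would need arterial oxygen to be several mmHg lower, implying a real lung defect. But the severe polycythaemia and cardiopulmonary disease come with extensive PHD2 loss, while young mice with one working copy are largely healthy. Any extra breathing would also raise their arterial oxygen, so this explanation is unlikely.

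Hypoxic mice also cool and lower their metabolism, and hyperventilation removes carbon dioxide, which restrains breathing. Five minutes limits cooling, and a one-degree difference between genotypes would shift calculated tidal volume by only roughly 5–10%, too little to mimic a marked effect. Our 3% carbon dioxide condition offsets the hypocapnia, although it adds some drive of its own.

So if the heterozygotes are more sensitive, we should see a larger rise in minute ventilation per gram than in their littermates, probably under both gases and most clearly with carbon dioxide, where the response is better sustained. If they aren't, the rises should be similar under each gas. Since PHD2 restrains HIF signalling in the carotid body, the larger rise is the likelier result, and we could reasonably read it as greater ventilatory sensitivity.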